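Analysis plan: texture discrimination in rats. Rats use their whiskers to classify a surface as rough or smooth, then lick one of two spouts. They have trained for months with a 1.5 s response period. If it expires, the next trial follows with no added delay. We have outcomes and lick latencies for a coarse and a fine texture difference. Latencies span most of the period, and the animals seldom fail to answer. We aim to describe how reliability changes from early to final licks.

Rationale. A familiar time limit can make a decision maker require steadily less evidence, even when lateness goes unpunished. Our working prediction is that accuracy peaks early and descends to around chance at 1.5 s, with the easier texture pair dropping further. Merely discarding the late end of a fixed-bound model would instead predict a plateau, possibly about twenty percentage points too high.

Scope. This expectation comes from human motion judgments, where findings are themselves mixed, so it must be tested in these rats. We will not presume it for any animal that misses often or always finishes well before the limit.

Primary analysis. First, omissions will be tabulated for every rat and difficulty. Next, trial-level probability correct, p, will be related to latency, t, by

logit(p) = b0 + b1·min(t − a, 0) + b2·max(t − a, 0).

The early slope b1 will be kept nonnegative to absorb impulsive licks. We will step through candidate values of a and retain the one minimizing squared error. The main outcome is fitted accuracy at exactly 1.5 s, with a confidence interval across rats. An average of the slowest licks would be inflated by earlier, better-informed choices.

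Interpretation. A downward slope is not enough, because fluctuating evidence quality produces one too. Fluctuation large enough to bring accuracy near 50% would also cause many omissions. We therefore require a steep decline, an endpoint near chance and scarce omissions together.

Model comparison. Two accumulator models will be fitted, each with drift variability. One has constant bounds. The other adds an identical growing urgency signal to both accumulators, which amounts to collapsing the bounds. Its offset and shape will be free, with no assumption of optimal timing. We will report BIC together with each model's predicted omissions and late accuracy, since the sparse late trials contribute little to the likelihood.

Validation. The endpoint involves extrapolation and presumes gradual change. We will inspect latency histograms for a last-moment burst and repeat the regression on fixed-bound simulations. If a burst appears, or those simulations also yield chance, the endpoint will be reported as inconclusive.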